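An SH2 pocket mutation can also affect the kinase-activating surface

To test whether phosphotyrosine binding regulates a kinase, it is natural to mutate the conserved SH2 pocket arginine and attribute any lost activity to lost binding. In human Fes, R483M abolishes phosphotyrosine binding, and in HEK293T cells it eliminates autophosphorylation and reduces cortactin phosphorylation. But even without ligand, it also shifts the amide NMR signals of G463 and E469 in the isolated SH2 domain. Both residues lie on the surface that contacts the kinase domain.

That contact supports Fes activity, and disrupting it impairs the kinase while binding stays intact. G463V abolishes activity and E469K/E472K strongly reduces it, yet neither changes the isolated SH2 domain's phosphopeptide affinity. Adding R609E on the kinase side restores the double mutant to near wild-type activity. Bulky substitutions and compensating charge reversals therefore work for testing the interface separately from the pocket.

Why R483M loses activity isn't established. It may weaken the activating contact, although its shifts could instead be a harmless response to removing a nearby charge, leaving lost binding as the cause. Ligand binding may itself stabilise the interface, but that coupling isn't proven.

To look for changes beyond the pocket, record ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant SH2 domains under matched conditions. Compare them residue by residue and map the changes onto the active-state interface. This reveals the interface shifts in Fes, but does not measure their effect on activity.

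An SH2 surface also supports activity in v-Fps and, through a different interface, in Abl. Interface shifts aren't established for other pocket substitutions, other SH2 domains or full-length Fes, but don't assume that a mutant such as Abl R171L, which also impairs activity, affects only binding. The usual interpretation remains reasonable when catalysis needs no SH2 contact, as in active Src, whose phosphorylated kinase domain is fully active alone.

For a functional check, compare initial rates of equal amounts of purified wild-type, pocket-mutant and interface-mutant kinase, with matched activation-loop phosphorylation. Use a short unprimed peptide substrate, with and without a separate SH2-binding phosphopeptide that cannot be a substrate. If the pocket mutant falls below wild type without ligand, that points to a binding-independent defect, and another pocket substitution is the first thing to try.

When an SH2 domain also activates its kinase through direct contact, do not conclude from a pocket mutant's lost activity alone that the kinase requires phosphotyrosine binding.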